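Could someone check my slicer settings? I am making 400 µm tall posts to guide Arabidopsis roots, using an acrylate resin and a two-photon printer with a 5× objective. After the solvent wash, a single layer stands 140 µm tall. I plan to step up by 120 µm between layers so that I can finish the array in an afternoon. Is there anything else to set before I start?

**Best answer:** Choose your step from developed multilayer blocks before printing the array. The usable step could be about a fifth of what your single layer suggests.

Probably only the core of each long voxel cures strongly. Layers can therefore overlap through weak margins and leave the wash short, bent or missing.

Print 100 × 100 × 400 µm blocks at steps of 10–120 µm, in 10 µm increments, using several powers and speeds that single layers survive. Keep your production line spacing, glass treatment and wash. Image the developed blocks from the side, note their shape, and plot measured height divided by design height against step. Take the widest step that reliably gives intact blocks with a ratio near one.

If blocks fail, tighten the step first, since extra power or slower scanning is unlikely to rescue them. Win back time by raising scan speed while the blocks stay sound, then compare your real posts before and after washing.

The fivefold figure rests on one resin and objective, so let your own blocks decide.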